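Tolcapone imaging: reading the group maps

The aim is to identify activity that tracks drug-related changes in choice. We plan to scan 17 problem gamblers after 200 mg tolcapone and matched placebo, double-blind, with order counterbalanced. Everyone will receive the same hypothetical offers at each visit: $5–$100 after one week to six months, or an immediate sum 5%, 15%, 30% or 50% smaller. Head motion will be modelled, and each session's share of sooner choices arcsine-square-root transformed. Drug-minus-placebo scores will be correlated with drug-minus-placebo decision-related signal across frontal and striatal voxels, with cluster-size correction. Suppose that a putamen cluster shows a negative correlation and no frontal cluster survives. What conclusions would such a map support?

Your score ignores amounts and delays, so it is worth asking whether a fitted discount rate would give a different map. Because everyone sees the same offers at both visits, steeper discounting means more sooner choices, and the two measures should rank sessions very similarly. Their change scores would diverge substantially mainly if several people sat near floor or ceiling, where a fitted rate is poorly constrained too. With premiums spanning small to large, I wouldn't expect scoring to create or reverse the association.

The larger risk is reading the frontal blank as a regional difference. With 17 people, a correlation needs to be about 0.48 to reach even uncorrected significance, and cluster correction demands considerably more. A substantial frontal relationship could easily be missed, while the surviving cluster's correlation will probably be overestimated.

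The map would support the conclusion that people whose decision-related putamen signal rose more on tolcapone, relative to placebo, tended to show larger reductions in sooner choices. That meets your aim of finding activity that tracks the change in choice. It would not establish an average drug effect on either measure, that the putamen causes the shift, or that frontal cortex is uninvolved. Claiming striatal specificity would require a direct comparison of the regional correlations.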